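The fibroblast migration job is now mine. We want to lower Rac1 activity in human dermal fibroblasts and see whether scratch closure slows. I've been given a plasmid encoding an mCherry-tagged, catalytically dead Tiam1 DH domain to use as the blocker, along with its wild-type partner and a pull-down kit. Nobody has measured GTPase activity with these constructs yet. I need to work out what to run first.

The plan assumes that a dead domain blocks signaling, but it could do the reverse. Active non-muscle myosin II suppresses Dbl-family exchange factors (GEFs) through their DH domains. Our fragment might occupy myosin and liberate working GEFs. That idea rests mainly on neuron-like cells, and results elsewhere conflict, so I must establish the direction and size here.

First, I'll list what this fragment binds. Soaking up Rac1 or an activator predicts less activity, while soaking up an inhibitor predicts more. I can't reason from full-length dead GEFs, whose other domains can make them dominant negative.

Second, and most important, I'll add mCherry alone. Comparing only the two fragments would conceal a shared rise. Activation will be (pulled-down GTPase / total GTPase) divided by that ratio for mCherry. Comparable increases at equal expression would point away from catalysis.

Third, I'll probe for both Rac1 and Cdc42. Relieving myosin's inhibition seems to favor Cdc42 in neurons, but fibroblasts may respond through Rac1.

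Fourth, every dish gets the same serum exposure and harvest time, since growth factors can briefly loosen myosin–GEF complexes within minutes.

Fifth, I'll immunoprecipitate endogenous Tiam1 and βPIX with antibodies directed outside their DH domains, so that I don't collect the fragment. Less myosin IIB per recovered GEF would fit displacement. If little is bound even in controls, I have less reason to expect this effect.

Sixth, I'll give control cells 50 µM blebbistatin for 30–60 minutes, alongside vehicle, to see whether releasing GEFs another way gives the same pattern.

Seventh, I'll test the order of events, because active Cdc42 can itself undo the complex, apparently via PAK1. Displacement should persist with dominant negative PAK1, and depleting endogenous GEFs should blunt activation. I may need several knockdowns, and even then other mechanisms remain possible.

I'll use this construct as a blocker only if Rac1-GTP actually falls below the mCherry level.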